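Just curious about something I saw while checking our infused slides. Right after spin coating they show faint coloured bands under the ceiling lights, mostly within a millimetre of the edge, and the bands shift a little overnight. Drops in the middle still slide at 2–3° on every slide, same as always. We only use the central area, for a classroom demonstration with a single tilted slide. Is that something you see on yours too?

Those bands are normal for spin-coated oil films, and nothing you describe suggests a problem. They are thin-film interference colours, the same effect as in a soap bubble. Light reflected from the top of the oil interferes with light reflected from underneath, and the colour depends on the local thickness, so each band is effectively a contour line.

They gather near the edge because spinning leaves a slightly thicker rim of oil there, and the thickness changes quickly over that last millimetre. The middle is much more uniform, so it has few bands or none. Since the oil stays liquid, the rim slowly relaxes after spinning, and a change of only tens of nanometres is enough to move the colours visibly overnight.

The sliding angle is the check that matters, and 2 to 3° on every slide means the area you use is working well, so carry on as you are. Store the slides flat and covered to limit drainage and dust. If drops eventually start to stick after many demonstrations, a little more oil and another spin will usually restore them.

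The bands could make a nice extra for the class, too. They show up best if you hold the slide over black paper and catch the reflection of a ceiling light.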